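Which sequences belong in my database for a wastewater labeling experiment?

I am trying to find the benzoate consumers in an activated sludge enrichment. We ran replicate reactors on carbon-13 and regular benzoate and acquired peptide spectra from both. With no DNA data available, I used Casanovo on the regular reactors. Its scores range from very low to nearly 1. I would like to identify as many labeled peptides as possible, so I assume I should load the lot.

Load only those above 0.99. Weaker predictions include incorrect versions of real peptides with the same mass, which can steal their spectra while still beating decoys. Filtering the results cannot undo that theft. Cutting beforehand loses a few good entries but can rescue a greater number of correct labeled peptides.

Treat 0.99 as a starting point, since it hasn't been widely tested. Run separate searches with looser and tighter databases, then favor whichever gives the most labeled peptides that turn up in at least two samples and match likely sludge organisms.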